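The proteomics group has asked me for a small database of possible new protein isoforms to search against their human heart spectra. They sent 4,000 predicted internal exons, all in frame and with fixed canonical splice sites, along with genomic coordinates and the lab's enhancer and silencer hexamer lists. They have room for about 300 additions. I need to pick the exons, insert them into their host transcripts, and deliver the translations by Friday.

Real exons usually carry more enhancers and fewer silencers than the introns immediately around them, while pseudo-exons mostly resemble their neighborhood. That matters here because an isoform I leave out can never be matched to a spectrum. If I select on internal motif density, I will spend slots on predictions that merely lie in favorable regions.

So I need the flanks before I translate anything. I'll fetch 100 bases per side, beyond the 20 preceding the exon and the 6 following it, and drop 3 bases from each exon end. Scanning these sense-strand pieces individually, I'll find the share of bases touched by any motif, De for the exon and Di for the combined flanks. Each list gets its own (De − Di) / max(De, Di), with zero for no coverage anywhere. I want enhancers positive and silencers negative, and I expect the flanks to help most with silencers.

To choose 300, I'll try logistic regression on both scores and splice-site strength. That combination is unproven, so I'll compare it with exon-only scoring on held-out known exons and pseudo-exons. Antisense Alu predictions get their own Alu controls, since they look silencer-depleted even when unspliced.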